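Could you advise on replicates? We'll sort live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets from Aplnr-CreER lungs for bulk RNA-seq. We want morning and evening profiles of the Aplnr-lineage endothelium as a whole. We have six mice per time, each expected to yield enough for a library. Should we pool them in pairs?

Before counting replicates, I check that a reporter-defined sample matches the population in the claim, since any surplus cells get their transcripts misattributed. This driver labels some arterial and venous endothelium, about 4% of labeled cells in sections, so the sort is gCap-enriched and could mislead someone making claims about gCap cells alone.

Your target, though, is the whole lineage. Those cells belong in it, and the reporter gate suffices without further antibodies.

Keep the mice separate, giving six libraries per time, since pooling would halve your replication. Balance the times across library batches, and describe the material as gCap-enriched Aplnr-lineage endothelium.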